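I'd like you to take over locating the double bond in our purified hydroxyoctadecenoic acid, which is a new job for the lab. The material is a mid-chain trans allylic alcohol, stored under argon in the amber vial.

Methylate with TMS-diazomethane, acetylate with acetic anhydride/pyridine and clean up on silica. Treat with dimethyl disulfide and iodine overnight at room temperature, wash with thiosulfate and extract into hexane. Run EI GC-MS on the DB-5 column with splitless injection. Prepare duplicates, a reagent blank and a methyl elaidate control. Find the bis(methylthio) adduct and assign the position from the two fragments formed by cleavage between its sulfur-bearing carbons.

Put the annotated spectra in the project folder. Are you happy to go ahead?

I'll start with whether the molecule reaches the adduct step intact. TMS-diazomethane, with methanol present, and acetic anhydride/pyridine should leave the double bond in place. Allylic acetates can rearrange on acidic silica, but a brief clean-up is unlikely to do much harm. Argon and amber glass limit oxidation, and although trans alkenes add dimethyl disulfide relatively slowly, the elaidate would reveal that problem.

What troubles me is the oxygen next to the alkene. The assignment requires simple addition across the original double bond, but acetylation puts a good leaving group in the allylic position. Iodine can promote its loss, allowing sulfur to attach at either end of the allyl system. The neighbouring acetate could also attack the intermediate episulfonium ion and migrate. I could therefore get substituted, rearranged or tris(methylthio) products with little of the expected adduct. Some might give convincing fragments that place the bond one carbon away.

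The controls would not protect me here. Elaidate has no allylic oxygen, so it could work perfectly, while the duplicates would repeat the same side reaction. Skipping acetylation is no dependable cure, because iodine also activates allylic alcohols.

The hydroxyl itself offers a better handle. Its trimethylsilyl ether cleaves beside the oxygen-bearing carbon under EI, mainly on the side away from the alkene, giving a strong ion that retains the double bond. Once I know the hydroxyl position, that ion tells me which side the alkene lies on, and being allylic fixes its location.

I'm happy to take this on, but I think the risk of a failed or misleading adduct is high enough to change the route. I would replace the acetylation and disulfide steps with silylation of the methyl ester, and hydrogenate one aliquot before silylation to establish the hydroxyl position independently. I'm fairly confident those two spectra will settle it, and I'll put both, annotated, in the project folder.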